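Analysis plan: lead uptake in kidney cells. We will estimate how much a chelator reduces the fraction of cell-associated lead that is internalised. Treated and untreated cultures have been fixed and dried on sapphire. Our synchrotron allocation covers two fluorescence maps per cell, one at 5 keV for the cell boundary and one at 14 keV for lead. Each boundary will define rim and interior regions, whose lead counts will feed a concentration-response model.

All 14 keV maps will be completed before any cell is exposed at 5 keV. Low-energy scanning can contract even fixed, dried cells. Lead mapped afterwards would have moved inward relative to the recorded boundary, inflating the interior fraction and biasing the estimated chelator effect. Substrate fiducials cannot correct this, because they track only drift.

We will photograph each cell, collect full spectra at 14 keV, map at 5 keV with the shortest adequate dwell, and photograph it again. Focus and dwell will be set on spares. Because the evidence for contraction is qualitative and differs between laboratories, we will also map one spare twice to assess our conditions.

After spectral fitting and fiducial registration, each boundary will be compared with zinc from the 14 keV scan. Where they disagree by more than about one beam width, the regions will be drawn from zinc or the initial photograph.

Lead emission overlaps sulfur, so phosphorus will supply the low-energy boundary. Interior fractions will enter the model only after these checks.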